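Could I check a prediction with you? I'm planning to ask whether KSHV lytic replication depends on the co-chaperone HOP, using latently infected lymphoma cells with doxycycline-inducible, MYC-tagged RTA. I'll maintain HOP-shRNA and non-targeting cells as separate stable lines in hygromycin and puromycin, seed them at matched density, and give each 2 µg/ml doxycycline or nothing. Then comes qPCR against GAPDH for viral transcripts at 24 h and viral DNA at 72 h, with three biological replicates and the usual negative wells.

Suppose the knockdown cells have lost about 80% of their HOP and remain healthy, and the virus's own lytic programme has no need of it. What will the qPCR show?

The comparison assumes that doxycycline delivers the same trigger to both lines. Unequal RTA production would not cancel on normalising to GAPDH or to untreated cells, because it arises only on induction, and it would carry through to both viral transcripts and DNA.

To mimic a convincing dependence, however, RTA would have to fall substantially, and little here would cause that. Assuming both lines are selected pools from the same parent, they inherit the same inducible cassette and are kept under the same selection. Doxycycline at 2 µg/ml is ordinarily saturating, tetracycline regulation has no evident need for HOP, and RTA reinforces induction through the endogenous viral gene. Drift during separate culture is possible, but is likely to be modest unless the lines are single clones or extensively passaged. A MYC blot would confirm comparable induction. Since the cells remain healthy, a large shift in GAPDH is also unlikely.

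The qPCR should therefore show similar reactivation in both lines. Without doxycycline, lytic transcripts will be low and viral DNA will stay at its latent level. With it, transcripts will rise strongly at 24 h and viral DNA will increase by 72 h, with knockdown-to-control ratios near one.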